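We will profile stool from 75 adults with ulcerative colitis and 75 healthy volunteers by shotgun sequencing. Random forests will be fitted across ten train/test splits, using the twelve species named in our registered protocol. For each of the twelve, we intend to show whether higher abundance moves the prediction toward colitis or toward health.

Direction will be assessed with SHAP. Its drawback relative to Gini importance, a shorter consensus list, concerns gut analyses that retain only features above the knee in all splits. Even there, laboratories report differing outcomes, and a local comparison is warranted. Our species are fixed by protocol, so none can be lost to a cutoff or an intersection. Gini importance also carries no sign.

We will therefore calculate SHAP values for held-out samples and plot them against abundance for all twelve species.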